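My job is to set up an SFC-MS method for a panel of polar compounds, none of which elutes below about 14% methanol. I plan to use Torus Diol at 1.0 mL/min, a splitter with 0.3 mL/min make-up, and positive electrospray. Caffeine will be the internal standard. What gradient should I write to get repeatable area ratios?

Ordinarily I would start at 2% modifier and trust the make-up flow, but on this column that leaves caffeine with about 15% area RSD, even with steady retention. The spray probably pulses while the flow is mostly CO2. My compounds elute late enough for a 10% start, which reduces the scatter without spoiling separation, although the support for that is anecdotal. Six injections at each start, recorded by MS and UV, will show whether caffeine's MS areas tighten and my first peaks stay apart. I'll write the gradient from 10%.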